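When a reagent suppresses two processes and you measure only their joint outcome, the process on the label collects all the credit.

Take BAPTA-AM, which soaks up calcium. Treated cells fail to remove damaged mitochondria, so you infer a special need for calcium. But the usual dose also halts autophagy, the machinery for degrading all sorts of cargo, and your inference is inflated.

Or take amyloid clusters that make membranes leak. Add an inhibitor of their formation on fibrils, and much of the leakage goes. Were they born on fibrils? Not necessarily, because that inhibitor also disarms finished clusters that arose from free protein.

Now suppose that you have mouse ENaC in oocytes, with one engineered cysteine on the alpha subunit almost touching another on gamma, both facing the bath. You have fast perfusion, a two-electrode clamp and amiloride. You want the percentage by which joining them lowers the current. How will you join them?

Whatever you add, ask what else it can silence. Your intended process is linking. With peroxide, the neighbouring process is oxidation of an unpaired engineered cysteine, which alone can cut the current substantially. DTT doesn't bring it back, possibly because the sulfur is overoxidized. Wild type has no such cysteine, so dividing by it can turn an inhibition of about half into two thirds.

The remedy is something you have to know: 1 µM copper sulfate for about 40 seconds can make the link without inhibiting the controls. Verify that at your site with wild type and both single mutants. Look for a loss unique to the double mutant that outlasts washing and yields to a minute of 10 mM DTT, and take that as your estimate.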